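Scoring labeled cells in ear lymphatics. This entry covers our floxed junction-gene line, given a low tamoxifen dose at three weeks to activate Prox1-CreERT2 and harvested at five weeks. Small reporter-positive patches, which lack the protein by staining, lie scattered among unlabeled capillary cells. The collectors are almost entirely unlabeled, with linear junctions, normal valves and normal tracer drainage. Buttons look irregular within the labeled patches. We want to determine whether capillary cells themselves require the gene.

Use the standard comparison of deleted cells with undeleted cells in the same ear.

1. Note the condition of the vessels that receive the lymph. When collectors are severely damaged, even genetically intact capillaries can lose their orderly buttons, which spoils internal controls and obscures where a gene acts. Here the collectors are structurally sound and drain normally. That problem does not apply, so proceed with the mosaic analysis.

2. Find capillaries by tracing back from blind ends, using LYVE1 as supporting evidence. Junction patterns change along the network, so compare cells at similar distances from a tip.

3. Assign cells using both the reporter and the protein stain. Reporter activation and gene deletion are separate recombination events and can disagree at low tamoxifen doses.

4. Sort cell borders into those between two deleted cells, those between two undeleted cells, and mixed borders. Keep the last group separate, because both cells contribute to a junction.

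5. Measure button length, spacing and orientation in the VE-cadherin channel with the other channels hidden. This prevents knowledge of genotype from influencing the score. Do not treat gaps alone as defects, since capillary junctions are normally interrupted.

6. Include the usual tamoxifen-treated control littermates. Their capillaries provide normal ranges for this age and staining batch.

7. Average each measure for deleted and undeleted borders within each mouse, then analyze the paired differences across mice. The animal is the independent unit, and pairing removes much of the variation between preparations.

8. Interpret the difference directly. If disorganization consistently follows the deleted cells while surrounding cells remain normal, report a cell-autonomous requirement in ear capillaries at this age. Sparse deletion with healthy collectors is the design that supports this conclusion, so there is no need to add a collector-specific cross.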